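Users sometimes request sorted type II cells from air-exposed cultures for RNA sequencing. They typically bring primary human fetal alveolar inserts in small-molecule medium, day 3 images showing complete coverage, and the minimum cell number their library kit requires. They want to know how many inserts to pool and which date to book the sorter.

1. Leave both chambers filled through day 14. Type II cells accumulate after confluence, especially under liquid, so draining at first coverage shrinks the sortable population.
2. Check HTII-280+ counts on spare inserts on days 7 and 14, because this timing is not widely validated.
3. Air-lift on day 14 and book the sorter for days 21–28. Air matures the cells already established.
4. Divide the required cell number by the HTII-280+ cells recovered from one finished insert, and round up. This gives the number to pool, allowing for sorting losses.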